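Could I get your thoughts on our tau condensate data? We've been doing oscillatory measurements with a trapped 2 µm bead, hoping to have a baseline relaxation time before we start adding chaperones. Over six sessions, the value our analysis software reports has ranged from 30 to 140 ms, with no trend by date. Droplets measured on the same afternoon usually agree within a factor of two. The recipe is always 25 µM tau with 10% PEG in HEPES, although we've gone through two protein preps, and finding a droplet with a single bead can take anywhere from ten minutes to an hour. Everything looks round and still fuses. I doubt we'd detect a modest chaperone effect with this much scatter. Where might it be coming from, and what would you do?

My first suspect is droplet age. Tau/PEG condensates can slow considerably within an hour or two while staying round and still fusing, and your bead search makes the age at measurement vary. Plot your existing values against time since mixing, if you can recover it, and mark them by prep. Then follow one droplet every ten minutes for 90 minutes, with the trap off between readings, and finish on an untouched droplet to check for laser effects. A climb comparable to your spread would largely settle it.

The better agreement within afternoons could also mean that something varies by session, such as sample composition. The lack of a date trend argues against the preps if you used them consecutively, but compare both on one day. Use single-use tau aliquots, spun after thawing, with fresh DTT or TCEP. Dispense one PEG stock by weight or positive displacement, match the salt carried in with the protein, seal the chamber, and hold temperature and laser power constant.

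Next comes the analysis. Check what the software reports, since an extrapolated or poor Maxwell fit can easily wander severalfold. If it uses the G′/G″ crossover and one Maxwell mode fits poorly, fit both moduli to two modes and use the slower time, checking that your sweep goes low enough to constrain it. The crossover can follow the fast mode and miss a chaperone's effect on the network. Calibrate inside each droplet, and make sure the trap's stiffness isn't being counted in G′. If back-to-back sweeps on one bead disagree, start here. Keep the bead several diameters from the glass and droplet edge, using 1 µm beads if space is tight.

For the next run, add beads before the PEG and titrate them until single-bead droplets take only a few minutes to find. Measure in a fixed window, say 20 to 35 minutes after mixing, and make a fresh sample when you miss it.

I wouldn't wait for a perfect baseline. Run chaperone and matched buffer controls from the same aliquot each session, alternating their order, with about five droplets each, and compare ratios across sessions. Include a later time point, because a chaperone may affect ageing more than the starting value.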